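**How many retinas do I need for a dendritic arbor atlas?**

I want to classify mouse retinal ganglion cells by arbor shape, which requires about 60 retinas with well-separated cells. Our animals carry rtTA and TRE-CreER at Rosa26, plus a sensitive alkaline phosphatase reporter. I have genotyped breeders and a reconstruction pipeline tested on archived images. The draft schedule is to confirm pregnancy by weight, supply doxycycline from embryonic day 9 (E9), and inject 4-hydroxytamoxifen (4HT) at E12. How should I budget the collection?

Most people would run a 4HT dose series on your schedule and scale up the best dose. That series could be blank throughout. A Tet-responsive promoter left idle in the early embryo can lose inducibility, probably through epigenetic silencing. Since 4HT only activates CreER protein that has already been made, injecting more cannot compensate. With this driver, expect few or no cells if doxycycline starts after about E5.

Fix the schedule before you budget:

1. Check plugs daily and **start doxycycline around E3, within E2–E4**. Weight gain comes too late to guide you. Starting at conception allows some recombination without 4HT, which weakens your control of timing.
2. Pilot 1 mg/mL in drinking water until a day after 4HT. This is a reasonable starting point rather than an established optimum.
3. Give one intraperitoneal 4HT injection at E10–E12, varying the dose between dams while keeping doxycycline fixed.
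4. Include doxycycline-only litters for background, and litters given doxycycline from conception plus 4HT as positive controls.
5. Score each retina as blank, sparse (1–50 cells), or denser. Choose the regimen that gives the most traceable retinas.
6. Collect at least N/p retinas across several litters, where N is the number needed and p is the pilot's usable fraction. If half are usable, your 60 require at least 120. Expect about a third to be blank even when the regimen works.

If the whole pilot is blank, verify the doxycycline start before raising 4HT, although an early start does not guarantee labeling. If background controls contain cells, lower the concentration or start nearer E4. Patches may reflect early clones that stayed inducible, so do not treat each as one recombination event.

The window rests on limited retinal evidence from one driver, and silencing is inferred. Let your own pilot set the budget, and recalibrate if you change reporters.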